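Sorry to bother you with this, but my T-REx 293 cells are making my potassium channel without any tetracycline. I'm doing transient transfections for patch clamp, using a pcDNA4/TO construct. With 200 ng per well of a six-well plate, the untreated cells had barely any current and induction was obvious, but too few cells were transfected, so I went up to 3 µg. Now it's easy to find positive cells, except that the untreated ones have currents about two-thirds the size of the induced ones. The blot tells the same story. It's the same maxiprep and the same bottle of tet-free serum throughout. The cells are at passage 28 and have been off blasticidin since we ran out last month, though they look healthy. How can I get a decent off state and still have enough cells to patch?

Most likely, 3 µg supplies more operator copies than your Tet repressor can cover. Go back to 200 ng of channel plasmid, add 200 ng of a GFP marker, and make up to 2 to 2.5 µg with carrier lacking tet operators, such as pUC19. That keeps transfection efficient, and you can patch the green cells.

Time off blasticidin may also have lowered repressor levels. Restore it at 5 µg/mL, or thaw an earlier vial.

Next time, compare 100, 200 and 500 ng of channel plasmid, with and without 1 µg/mL tetracycline overnight. If leak persists, replace carrier with pcDNA6/TR at about six times the channel plasmid amount to supply extra repressor.

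For a long project, make a Zeocin-selected stable line, so nearly every cell is patchable.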